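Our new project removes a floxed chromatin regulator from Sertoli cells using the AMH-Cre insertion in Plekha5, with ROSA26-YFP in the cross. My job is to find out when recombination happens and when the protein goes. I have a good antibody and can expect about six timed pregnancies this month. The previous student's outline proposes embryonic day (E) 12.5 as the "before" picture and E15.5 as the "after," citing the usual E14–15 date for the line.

Both events could be over long before that second picture, and the first may already be recombined. This line can switch on YFP in essentially every Sertoli cell by E12.5, with a target protein vanishing about a day later. The literature date tells me only that deletion had happened by then. To document onset, I need something younger than E12.5.

1. I will spend the first litter on E12.5. If labeling is complete, E11.5 takes priority. Those gonads have no cords, so I will sex the embryos by PCR.
2. I will collect E13.5 for protein loss and E14.5 to confirm it, extending only while protein remains.
3. I will include Cre-positive reporter embryos with wild-type target alleles to see labeling without knockout effects.
4. I will immunostain for YFP and the target, identifying Sertoli cells by GATA4 or WT1 plus position in cords, where formed. Both markers label other somatic cells, but AMH and SOX9 can fade in a mutant. I will exclude the PAX8-positive rete testis, where the driver is inactive.
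5. For each embryo, I will divide YFP-positive Sertoli cells by all Sertoli cells, then protein-negative YFP-positive cells by all YFP-positive cells. Neighbors expressing the target will show that the stain worked.
6. I will confirm excision by PCR on sorted fetal YFP-positive cells. Newborn tissue could mislead me if deleted cells die.
7. I will give each transition as an interval, or write "by" if my earliest stage is fully labeled.

Protein in YFP-positive cells at E12.5 would not mean failure, since existing RNA and protein outlast excision. The early timing rests on limited evidence, and other labs' findings are mixed. E11.5 is not a proven negative, and our protein may be more stable, so these litters must establish our own dates.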